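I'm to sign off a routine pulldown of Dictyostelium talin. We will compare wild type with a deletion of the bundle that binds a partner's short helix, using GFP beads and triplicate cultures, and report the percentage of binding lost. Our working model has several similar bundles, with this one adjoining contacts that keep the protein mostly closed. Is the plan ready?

Calling wild type 100% assumes that removal can only subtract. But when components hold one another back, taking one away changes the behaviour of the others.

I remember that virus-infected mice can survive worse after losing one T cell subset than after losing both, possibly because the leftover subset becomes harmful. The mechanism would be different here, but I may equally be measuring what the leftovers do.

My leftovers are the other bundles. If deletion uncovers them, I'll underestimate this site's contribution, perhaps reporting none at all.

It isn't ready. With mammalian talin, deleting a proven site can give more partner than wild type, probably because exposed sites outweigh the missing one. I don't know that the amoeba's protein does this, but I should treat its baseline as potentially masked. I'll add a tag-only control and report recovery per captured bait over three independent experiments, since percentages of a near-background signal are unstable. I'll also add short fragments of the known and candidate bundles, and a partner with its buried hydrophobic helix residues changed to alanine. If extra sites exist, other fragments should bind, and the partner mutation should abolish binding to the deletion.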